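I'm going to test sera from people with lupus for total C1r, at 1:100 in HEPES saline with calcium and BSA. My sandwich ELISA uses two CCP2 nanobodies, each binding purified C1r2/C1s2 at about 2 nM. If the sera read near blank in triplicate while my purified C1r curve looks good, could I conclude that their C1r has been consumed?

Best answer: Your positive control is a lone protein, whereas your samples contain it packed with others. Packing can put a site out of reach, which looks exactly like absence. Some antibodies against HIV's envelope protein, for instance, bind single subunits but leave closed assemblies untouched, probably because adjacent subunits are in the way.

Your closed assembly is C1, so even healthy serum might appear depleted. You couldn't infer consumption.

CCP2 nanobodies can bind the tetramer tightly and still fail in serum at 1:100, probably because complete C1 buries their epitopes. Drop the calcium, and dilute sera and standards in buffer with 5 mM EDTA to break up the complex. Interpret low patient values only once healthy serum reads clearly in that buffer and C1r-depleted serum stays near blank.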